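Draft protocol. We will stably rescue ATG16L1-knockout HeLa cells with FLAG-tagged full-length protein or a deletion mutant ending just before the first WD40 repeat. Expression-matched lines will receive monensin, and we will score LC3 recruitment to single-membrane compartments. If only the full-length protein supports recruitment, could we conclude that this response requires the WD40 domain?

Comments. Inferring a requirement from a deletion is risky when leftover pieces can disable the rest. In ATG16L1, losing one repeat can abolish canonical lipidation and FIP200 binding, possibly through misfolding, whereas losing the domain can merely delay induction and lower basal turnover. Labs differ on the canonical effects, so check those locally before making claims about them.

That interference needs a piece of propeller to remain. Your protein stops before the propeller begins, so the ordinary reading holds for the response you are measuring.

1. Treat both lines and the knockout with monensin or vehicle.
2. Score recruitment in three independent experiments.
3. If only the full-length line responds, conclude that this response requires the domain in your cells.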